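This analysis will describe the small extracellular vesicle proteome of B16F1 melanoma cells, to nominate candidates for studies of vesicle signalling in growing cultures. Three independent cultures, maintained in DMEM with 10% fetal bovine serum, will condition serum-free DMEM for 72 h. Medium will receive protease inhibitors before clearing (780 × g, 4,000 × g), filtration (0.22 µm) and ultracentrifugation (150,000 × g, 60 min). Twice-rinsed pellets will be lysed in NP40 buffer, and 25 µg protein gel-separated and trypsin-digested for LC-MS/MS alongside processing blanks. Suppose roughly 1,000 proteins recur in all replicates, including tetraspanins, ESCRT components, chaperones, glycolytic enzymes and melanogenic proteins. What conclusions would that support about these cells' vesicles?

Let's put the cells we want to understand beside those we sample. We want growing, serum-fed melanoma cells, but we collect from cells abruptly deprived of serum for three days. That reduces bovine contamination, but also removes growth factors and lipids for several normal doubling times. We should expect slowed growth, altered autophagy and secretion, possibly altered pigmentation, and some death.

Would that be enough to change a protein list? Core tetraspanins and ESCRT components would probably appear either way, but signalling cargo depends on cell state. Also, a cell contains far more protein than it releases in vesicles, so even a few percent dying could contribute appreciably. Small apoptotic vesicles, membrane fragments and protein complexes can pass our filter and pellet with the rest. Chaperones, glycolytic enzymes and melanogenic proteins fit either origin. Our blanks contain no cells, so they cannot reveal this, and all three replicates share the same stress.

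We can therefore conclude that serum-starved B16F1 cultures reproducibly release a vesicle-containing fraction with these roughly 1,000 proteins. It probably mixes a normal vesicle core with starvation-dependent cargo and debris, and we cannot tell from this list which candidates belong to growing cultures or have signalling activity. For that purpose, we should collect for about 24 to 48 h in thoroughly vesicle-depleted serum, confirm growth and viability at harvest, and use a medium blank with a combined mouse and bovine search. We can then prioritize candidates that recur there and track with vesicle markers on a density gradient.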